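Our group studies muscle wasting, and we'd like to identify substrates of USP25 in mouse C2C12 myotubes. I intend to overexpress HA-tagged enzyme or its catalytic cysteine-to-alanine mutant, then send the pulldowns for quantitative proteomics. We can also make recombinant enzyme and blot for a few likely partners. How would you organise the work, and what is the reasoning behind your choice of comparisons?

Compare wild type with a tag-only control, and keep its binders whether or not the mutant recovers them. Selecting only mutant-enriched proteins can cost you candidates. In human U2OS cells, overexpressed UCHL3 pulls down Ku80, an in vitro substrate, but inactive UCHL3 C95A does not. This is known for one mutation in one enzyme and cell line, so for USP25 it is a possibility to guard against.

Why Ku80 is lost is unresolved. C95A holds mono- and di-ubiquitin, unlike wild type, and that ubiquitin might obstruct binding. The substitution also sits in a Ku80-binding region and might disturb the contact surface or local fold. Either explanation leads to the same plan, and free-ubiquitin bands alone shouldn't choose your bait.

1. Prepare wild-type, mutant and tag-only myotubes in parallel.

2. Blot small pulldowns for a likely partner, with equal amounts of recovered bait. Switch partners if neither bait exceeds background. If the mutant loses the partner, base the search on wild type against the tag. If it recovers as much or more, proceed with both. This tells you nothing about mechanism or about other partners.

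3. For proteomics, score each bait you run against the tag, beginning with twofold enrichment at a 5% false discovery rate. Pool the hits.

4. Test ubiquitin removal directly, as a binder need not be a substrate. You can borrow the UCHL3 conditions as a template. Cells expressing GFP-Ku80 receive 500 μM phleomycin for 1 hour, and the protein is purified on beads, washed in high salt and split equally. The halves receive 1.53 μg of GST-UCHL3 or GST in 41 μl for 20 minutes at 30 °C, followed by a ubiquitin blot. Substitute your enzyme, your candidate and a stimulus relevant to muscle, and adjust the reaction.

Add the tag-only arm now, and carry wild-type binders through to that assay.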